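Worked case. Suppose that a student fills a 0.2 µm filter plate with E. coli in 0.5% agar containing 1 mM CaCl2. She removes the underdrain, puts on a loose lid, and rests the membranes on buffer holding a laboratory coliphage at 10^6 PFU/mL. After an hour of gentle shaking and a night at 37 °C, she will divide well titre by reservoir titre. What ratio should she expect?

Begin with the water balance. Any small compartment that communicates with the air can dry, and one with a porous bottom may also drain. A neighbouring pool protects it only if water comes back as quickly as it goes.

Here the compartments are the agar wells, and the buffer is an unreliable source of replacement water. Loosely lidded wells shrink, probably for one or both of those reasons. How much this matters cannot be deduced, but the known result with a model coliphage is that soft agar gives no recovery. Her ratio is therefore likely to be near zero, and she might wrongly blame the membrane or the host.

To obtain enrichment, she must seal the wells with adhesive PCR film. Neither an evaporative current nor ventilation is required. She should press the film onto all the rims while sparing the membranes, and incubate in a lidded tray with Parafilm around the joint. Host-free wells should then give a ratio near one, showing passage, and seeded wells a ratio well above one, showing amplification. If any well finishes with less volume than it began with, she should correct its seal and repeat.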